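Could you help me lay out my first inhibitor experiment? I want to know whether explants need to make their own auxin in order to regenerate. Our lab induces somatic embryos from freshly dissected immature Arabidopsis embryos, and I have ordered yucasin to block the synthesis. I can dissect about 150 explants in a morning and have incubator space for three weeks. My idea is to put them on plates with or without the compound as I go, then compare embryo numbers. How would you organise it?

The detail that matters is "as I go", because your explants would meet yucasin the moment they were dissected. Bent-cotyledon Columbia embryos on B5 all die when treated that way. You could get a convincing zero that says nothing about regeneration, since dead explants never make embryos. With one day off the compound first, those embryos survive well enough to assay. Your stage, accession, medium or dose may behave differently, so build the check into your first run.

1. Prepare induction medium, for example B5 with 4.5 µM 2,4-D. Make some plates with your working dose of yucasin and others with matched solvent, such as 0.1% DMSO.
2. Share one morning's explants among three groups. Put the first directly on yucasin and the other two on solvent plates.
3. The next day, move the first group to fresh yucasin, the second onto the same dose of yucasin, and the third to fresh solvent. All have now been handled equally.
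4. Count living explants after one week.
5. When you count somatic embryos, record again which explants are alive and growing.

Read the survival figures first. If only the directly treated group dies, make the one-day preculture your routine. If both yucasin groups die, a day is not enough in your conditions, and you should try a lower dose or a fresh stock. If everything dies, look at the dissection and transfers, the medium and the solvent. If everything lives, you can skip the preculture at that dose.

Then turn to the embryos. Few or none on living, growing explants, beside a productive control, shows that yucasin reduces embryo formation. Set aside any zero from dead or unchecked explants as inconclusive, and run your replicates on a schedule that keeps the tissue alive.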